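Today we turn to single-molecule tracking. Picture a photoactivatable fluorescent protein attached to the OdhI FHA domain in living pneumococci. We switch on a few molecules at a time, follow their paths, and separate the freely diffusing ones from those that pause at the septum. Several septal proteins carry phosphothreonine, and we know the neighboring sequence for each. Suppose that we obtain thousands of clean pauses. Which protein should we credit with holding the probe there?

You answer that with mutants, because a track carries no protein name. You might want to choose the best pThr+3 match, but consider how this domain behaves in R800-derived pneumococci. Its localization depends on DivIVA phosphorylation, and residues outside the motif help recruit it. Exchange the DivIVA and MacP motifs, and DivIVA still recruits it, more weakly, while phosphorylated MacP recruits nothing detectable. Watching molecules individually does nothing to make the motif a safer guide.

So take each candidate in turn and replace its phosphoacceptor threonines with alanines. Run an anti-phosphothreonine blot to establish that the remaining substrates keep their phosphate. Now track the sensor in each mutant and in wild type, using the same illumination and the same definition of a pause. Compare the fraction of molecules held at the septum.

You are finding the phosphosite that recruitment requires, whether the probe touches it directly or binds a partner. Expect most septal enrichment to disappear in the DivIVA mutant and little to change in the others. With that result, describe the lost population of pauses as dependent on DivIVA phosphorylation.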